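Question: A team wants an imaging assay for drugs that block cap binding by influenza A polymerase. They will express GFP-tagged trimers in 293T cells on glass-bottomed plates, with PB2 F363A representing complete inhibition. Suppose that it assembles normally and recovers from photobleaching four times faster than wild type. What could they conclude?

Model answer: One perturbation is being treated as selective. Functions that depend on each other can fail together, exaggerating the target's role. Similarly, silencing one synaptic gene in flies can deplete its partners, possibly through coordinated regulation.

Here the accompanying loss is RNA polymerase II association, which F363A largely lacks despite forming trimers. This probably explains some of its speed. A drug blocking only cap binding might leave mobility unchanged and be wrongly discarded, so the assay remains unvalidated.

They should purify candidate controls through tagged PB1 and require normal RNA polymerase II per complex. F404A passes that test and moves like wild type, but its cap-dependent activity is disputed. They must verify loss of cap binding and cap-dependent transcription in their construct. If a verified mutant moves normally, they should choose another readout.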